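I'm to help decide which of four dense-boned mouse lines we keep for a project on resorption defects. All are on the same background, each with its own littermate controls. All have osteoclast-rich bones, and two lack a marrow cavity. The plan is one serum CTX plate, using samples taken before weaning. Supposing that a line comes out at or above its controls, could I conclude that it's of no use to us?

Strain differences needn't trouble me, given the littermates. But mutants and controls differ in the sheer amount of tissue producing the signal, and a group with more raw material can score well without being better at anything. Psychologists meet this when scoring how well people learn to ignore a distraction: the easily distracted score highly partly because they have more to overcome.

Here, extra osteoclasts on extra bone probably inflate CTX, which can be well above normal in mice whose cells hardly resorb. I could discard exactly the line we want.

So I couldn't conclude that. Nor would a TRAcP 5b ratio settle it, because faulty trafficking can lower TRAP secretion too. All four lines need osteoclasts cultured on bone slices, from about six mice per genotype. For the two without cavities I'll use spleen precursors, in their controls as well. I'll choose by resorbed area per osteoclast, against a margin set beforehand from wild-type variability.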